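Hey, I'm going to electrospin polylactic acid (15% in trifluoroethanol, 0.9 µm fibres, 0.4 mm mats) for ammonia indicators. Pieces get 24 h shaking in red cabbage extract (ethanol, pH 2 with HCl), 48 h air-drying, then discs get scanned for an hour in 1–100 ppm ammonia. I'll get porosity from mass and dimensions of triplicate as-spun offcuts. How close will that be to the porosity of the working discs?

The mass-and-dimensions method compares the mat's bulk density with that of solid PLA, about 1.24 g/cm³. Porosity is one minus their ratio, and for mats like yours it is typically around 80–90%. For the working discs to differ much, dyeing would have to add a lot of solid or substantially shrink the mat.

Could the soak fuse or clog the fibres? Ethanol doesn't dissolve PLA. It plasticises it somewhat, which can relax stretched chains and cause some shrinkage, but ordinary crystallisable PLA fibres of 0.9 µm should stay distinct at room temperature. A day at pH 2 is too mild for appreciable erosion, and the solvent and most of the HCl will leave during drying. A dilute extract also deposits little material compared with the pore space. Even if the retained liquid contained 1% solids, drying would fill only about 1% of that space.

Shrinkage is the largest of these effects, and porosity is fairly insensitive to it because the mat is mostly air. As a rough example, a mat starting at 85% porosity would still be about 83% porous after losing 10% of its volume, and 81% after losing 20%. It would have to shrink to half its volume to reach 70%, which you would easily see. For comparison, a 40 µm error in measuring your soft 0.4 mm mat shifts the result by about 1.5 percentage points.

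So the offcuts should be a good guide, probably within a few percentage points of the working discs, with the discs slightly lower if anything. The pores should remain open and readily accessible to ammonia during your hour of scanning. Measure thickness with light, consistent pressure and report the triplicate mean and spread as the as-spun porosity.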